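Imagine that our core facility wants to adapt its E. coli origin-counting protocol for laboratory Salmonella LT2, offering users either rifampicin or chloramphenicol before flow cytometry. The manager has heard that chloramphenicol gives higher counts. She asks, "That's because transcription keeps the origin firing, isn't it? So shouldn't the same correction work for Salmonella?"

She is on firmer ground with the effect than with its cause. In E. coli AS19 and MG1655, chloramphenicol does give more chromosomes per cell, sometimes about a quarter more, and the peaks look fine either way. The favoured interpretation is that initiation persists longer. Whether transcription sustains it as DnaA runs short is more speculative, and the gap might even come from rifampicin cutting off newly started rounds.

You can't build a correction on that. Even in E. coli, laboratories disagree in their results, and LT2 need not behave the same way.

So have her test it. She should share each of three exponential LT2 cultures between the drugs, starting from the E. coli doses of 300 µg/ml rifampicin and 200 µg/ml chloramphenicol, with 36 µg/ml cephalexin in both. After at least four hours at 37 °C, she checks for blocked division, discrete peaks and a qPCR origin-to-terminus ratio near one, then compares means.

If they match within replicate scatter, she can offer both. Otherwise, she offers one that completes runout, trying rifampicin first, and prints its name on every report.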